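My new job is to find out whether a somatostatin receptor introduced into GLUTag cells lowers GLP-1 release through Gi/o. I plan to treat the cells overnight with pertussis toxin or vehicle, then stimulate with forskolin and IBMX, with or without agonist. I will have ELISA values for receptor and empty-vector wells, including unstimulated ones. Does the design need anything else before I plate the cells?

The comparison would mislead me if the inhibitor lowered the background on its own. That happens with the Gq blocker YM-254890, which suppresses forskolin/IBMX-driven release from GLUTag cells and gives a reason to stimulate with phorbol ester.

My inhibitor, though, is pertussis toxin, which leaves basal and stimulated secretion unchanged in control GLUTag cells. Changing the stimulus would gain nothing and could weaken the receptor's effect. I will keep forskolin/IBMX, compare the agonist's inhibition with and without pretreatment, and take a loss of inhibition as support for Gi/o involvement.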